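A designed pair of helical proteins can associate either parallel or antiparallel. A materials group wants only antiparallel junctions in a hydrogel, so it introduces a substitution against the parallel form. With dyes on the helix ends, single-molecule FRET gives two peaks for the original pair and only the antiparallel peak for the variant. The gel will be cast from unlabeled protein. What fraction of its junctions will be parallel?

Start from what sets a peak's area. At equilibrium, the parallel fraction f has odds

K = f/(1−f) = exp(−ΔG/RT),

where ΔG is the parallel free energy minus the antiparallel one. Each energy contribution therefore multiplies the odds.

Let the original, unlabeled odds be K₀, and let the mutation multiply them by m. A dye, even at a terminus, has different neighbors in each orientation, so it contributes a factor d. Dye and mutation may also interact, contributing c. This gives four cases:

- The unlabeled original has odds K₀.
- The labeled original has odds K₀d.
- The unlabeled variant has odds K₀m.
- The labeled variant has odds K₀mdc.

The gel depends on K₀m, but the missing peak shows only that K₀mdc is small. The original's two peaks show only that K₀d leaves both forms detectable, and they say nothing about c. If K₀ were 6 and m were 1/2, the unlabeled variant would be 75% parallel, although a small enough dc would erase its FRET peak. Counting more molecules cannot separate these factors, so the variant itself must be measured another way.

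1. Model the dyes in both orientations, seeking sites clear of the interfaces and substitution.
2. Establish a dye-free readout, such as pulling with site-specific tethers that shear one form and unzip the other. Keep traces showing a marker domain unfolding on each partner.
3. Classify whole traces. Confirm that fractions hold across pulling speeds and that opposing mutations shift them oppositely. Vary contact time, since brief contacts may report association rates instead of equilibrium.
4. Compare the original's fractions between methods. A depleted parallel FRET peak warns of an exaggerated knockout.
5. Pull all four constructs. The labeled-to-unlabeled odds ratio gives d for the original and dc for the variant. The unlabeled variant-to-original ratio gives m.
6. Report f = K₀m/(1+K₀m).

Until then, the parallel fraction could be anywhere from near zero to nearly its original value.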